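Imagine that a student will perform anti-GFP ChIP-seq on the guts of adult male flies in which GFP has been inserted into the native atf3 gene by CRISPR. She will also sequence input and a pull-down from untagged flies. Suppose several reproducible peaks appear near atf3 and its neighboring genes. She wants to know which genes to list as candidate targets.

She should call peaks against her controls as usual and include the genes near atf3.

**1. When would peaks around a factor's own gene need special handling?**

They need counting when the factor comes from a large genomic transgene. With Atf3::GFP supplied by a BAC, about a quarter of calls fall within the cloned interval, despite subtraction of input and a BAC-free control. Such a pile-up is set aside, and single peaks are restored only with further support, such as the motif.

**2. Which detail settles the matter for this student?**

Her tag sits in the native gene. The flies carry no additional cloned copy of the region, so there are no transgene reads mapping onto the neighboring genes and no clone interval to examine. Using the same factor and tag does not change that.

**3. What should she do with the nearby peaks?**

Filtering them could throw away real sites for no reason. She should apply the thresholds she uses everywhere else and list the genes assigned to all passing peaks.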